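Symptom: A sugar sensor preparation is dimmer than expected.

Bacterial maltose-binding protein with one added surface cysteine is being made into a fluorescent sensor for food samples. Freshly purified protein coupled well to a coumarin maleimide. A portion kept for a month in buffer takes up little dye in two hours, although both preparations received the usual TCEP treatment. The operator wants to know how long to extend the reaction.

Likely cause: The cysteines may have formed disulfide dimers that TCEP leaves intact. Extending the reaction encourages lysine labeling, even if the product still responds to maltose.

Remedy: Keep the two-hour reaction and fix the reduction. Try 10 mM DTT for 30 minutes at room temperature, adjusting until a gel run without reductant shows essentially no dimer. Remove the DTT completely, since it consumes dye, and add fivefold maleimide without delay.

Confirmation: Digest the sensor with trypsin and check by tandem mass spectrometry that only the cysteine is modified.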